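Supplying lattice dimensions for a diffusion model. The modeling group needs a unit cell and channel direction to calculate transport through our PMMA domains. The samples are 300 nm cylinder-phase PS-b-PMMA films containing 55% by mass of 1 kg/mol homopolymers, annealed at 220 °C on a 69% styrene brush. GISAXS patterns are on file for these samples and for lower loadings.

A model built on upright channels would probably have the wrong transport direction and a lattice about 15% too large.

1. Start from horizontal cylinders. Plentiful short chains can overturn the neat-copolymer brush rule, probably by accumulating at the substrate.
2. Trace the primary peak q* from low loading, since the brightest reflection can change. A dominant in-plane peak near 0.866q* supports horizontal cylinders.
3. Calculate the center spacing as 4π/(√3 q*), using the traced value.
4. Check a cross section before sending the geometry, because horizontal channels do not connect the film's faces.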